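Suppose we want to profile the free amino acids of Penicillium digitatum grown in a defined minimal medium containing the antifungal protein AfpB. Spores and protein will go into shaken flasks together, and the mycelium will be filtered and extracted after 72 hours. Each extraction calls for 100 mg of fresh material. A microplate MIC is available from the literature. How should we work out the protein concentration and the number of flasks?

Begin with what the extraction consumes. If a sample requires mass m, and a flask at concentration c yields Y(c), then each sample takes m/Y(c) flasks, rounded up. As the yield approaches zero, no practical number of flasks is enough.

Next, consider how an MIC arises. It is the lowest tested concentration that prevents growth in wells, with a particular medium, inoculum and reading time. It contains no measurement of Y(c). Choosing a quarter of it assumes that wells and flasks respond at similar concentrations.

That assumption fails for AfpB in at least one strain of this fungus. In shaken quarter-strength potato dextrose broth, a sixteenth of the reported MIC, added with the spores, allows no measurable growth by 48 hours. About 1/130 leaves only a twentieth of the normal biomass. Whether minimal medium gives a similar gap is unknown, so Y(c) must be measured over a range wide enough to reveal one.

1. Prepare one spore suspension and one batch of AfpB, and use them for both a plate MIC and the pilot flasks.

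2. Set up four flasks with the final medium, volume, temperature and shaking speed. Use no protein, MIC/4, MIC/32 and MIC/256. These eightfold steps span a 64-fold range with only three treated cultures.

3. Weigh each harvest at 72 hours. If the control grows poorly, correct the culture conditions before judging the doses.

4. If MIC/4 gives a usable mass, stay near it. Otherwise, the first thing to try is a replicated twofold series descending from the lowest dose that gave too little.

5. Put the measured yield into the formula. A hypothetical yield of 25 mg would require four flasks per 100 mg extraction.

Amino acid pools in a stunted culture reflect its slow growth along with any direct action of the protein, so record biomass with each profile. Commit to the full experiment at a dose whose measured 72-hour yield supplies 100 mg per sample from flasks you can accommodate.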